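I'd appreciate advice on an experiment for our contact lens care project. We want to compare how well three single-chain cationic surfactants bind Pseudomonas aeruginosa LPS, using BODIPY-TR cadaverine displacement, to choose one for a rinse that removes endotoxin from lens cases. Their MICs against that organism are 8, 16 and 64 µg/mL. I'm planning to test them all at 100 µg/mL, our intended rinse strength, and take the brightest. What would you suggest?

Titrate each surfactant from one eighth to four times its MIC, with and without your LPS, before choosing. Certain cationic amphiphiles lose fluorescence above their MIC with E. coli LPS, even below their critical micelle concentration. If that happens in your system, 100 µg/mL could make a good binder look poor.

Should a curve fall only with LPS, work below its peak. Should it also fall without LPS, lower the doses or change assays. If you can't run both series, first try one eighth to one times the MIC. Choose using matched molar doses where all three curves are rising.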